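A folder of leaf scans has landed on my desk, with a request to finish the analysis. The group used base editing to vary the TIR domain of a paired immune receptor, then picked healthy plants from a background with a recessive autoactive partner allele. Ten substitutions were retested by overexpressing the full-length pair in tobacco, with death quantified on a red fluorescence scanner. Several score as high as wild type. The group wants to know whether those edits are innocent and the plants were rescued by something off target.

I cannot clear those edits from these scans. The scanner reports death faithfully, but a weakened TIR domain may still deliver that death when the whole pair is abundant. Trying more activators could give me the same false reassurance. What I lack is a test of the domain working unaided.

My first job is to find a wild-type TIR fragment that covers the edited positions and reliably kills tobacco. Residues 1–250 work for RPS4, which gives me a starting point for choosing boundaries. If none of ours is autoactive, I cannot use this test.

Once I have one, I will build ten tagged mutant versions and infiltrate them singly, leaving out partner and effector. The unedited fragment and GFP will share each leaf with them, and I will scan at about three days. In parallel, I will run the complete receptors with the autoactive partner, and separately with the normal partner and its effector. The normal partner stays out of the autoactive mixture because it could damp the response. Both construct sets need blots from tissue that has not yet collapsed.

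For the spreadsheet, a repeatable drop in death in either column means "impaired," as long as protein levels hold up. A drop in both is strongest. A drop confined to the fragment still counts, and I will note that the full-length assay missed it. Only edits that kill in both columns get "possibly innocent."

This logic has little validation beyond RPS4, and a fragment might exaggerate a harmless change. I will include a neutral variant if we know one. I will also cross the discordant and possibly innocent lines to a partner knockout and a double knockout. Dwarfed progeny with active defenses from the former, alongside healthy progeny from the latter, would pin the rescue on the receptor edit.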